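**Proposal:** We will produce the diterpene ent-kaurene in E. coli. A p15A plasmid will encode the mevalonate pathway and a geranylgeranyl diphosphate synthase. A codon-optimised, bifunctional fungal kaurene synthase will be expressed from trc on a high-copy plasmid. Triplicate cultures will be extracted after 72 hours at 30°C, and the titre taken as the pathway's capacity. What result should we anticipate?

**Review:** The proposal reads the capacity of a supply system from what emerges after one further enzyme. Such a reading reports the slower of the two. If the downstream enzyme is slower, its accumulated substrate may also depress the very supply being assessed.

Kaurene synthase occupies that position, so I suspect the titre will underestimate the pathway and send the authors off to repair upstream genes that are adequate. My grounds come from sesquiterpene production, where a codon-optimised synthase under high-copy trc can remain limiting, probably aggravated by farnesyl diphosphate inhibiting mevalonate kinase. Whether a diterpene strain behaves alike needs testing.

I recommend starting with kaurene synthase alone under T7 on a ColE1-type plasmid, in a DE3 host, with the upstream genes held at moderate expression under lacUV5. The trc construct should become a control sharing that host and pathway plasmid. No particular gain should be promised, because even among sesquiterpene synthases it runs from about 20% for a plant enzyme to about threefold for bacterial ones. Sample at 24, 48 and 72 hours, measuring soluble synthase and precursor where possible. If T7 gives more enzyme, less precursor and more kaurene, the synthase was limiting, and the trc titre shouldn't be reported as the pathway's capacity.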